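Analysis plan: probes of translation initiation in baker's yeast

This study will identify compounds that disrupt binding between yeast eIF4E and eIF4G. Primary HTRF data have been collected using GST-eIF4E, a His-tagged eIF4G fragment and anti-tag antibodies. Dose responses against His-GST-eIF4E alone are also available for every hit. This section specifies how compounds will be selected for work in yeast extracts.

A quick analysis would label every inhibitor of His-GST-eIF4E an artefact, and could thereby exclude real eIF4E binders. Because that control includes the target, activity against it will not be grounds for exclusion, even at the primary assay's potency.

All hits will remain provisional until tested against His-GST. Both controls will be run at the concentration at which His-GST-eIF4E matches the primary signal, with identical antibodies and buffer. We will compute R as 10,000 × emission at 665 nm / emission at 620 nm, and percent inhibition as 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground), checking donor emission for interference.

Hits inhibiting His-GST near their primary potency will be excluded. Hits sparing His-GST but inhibiting His-GST-eIF4E will proceed to thermophoresis with GST-free eIF4E. Hits inactive in both controls will be retained and measured alongside them.

This classification is not validated and cannot exclude target aggregation. We will therefore require reduced native co-immunoprecipitation, normalised to recovered bait, before reporting disruption or testing activity in cells.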